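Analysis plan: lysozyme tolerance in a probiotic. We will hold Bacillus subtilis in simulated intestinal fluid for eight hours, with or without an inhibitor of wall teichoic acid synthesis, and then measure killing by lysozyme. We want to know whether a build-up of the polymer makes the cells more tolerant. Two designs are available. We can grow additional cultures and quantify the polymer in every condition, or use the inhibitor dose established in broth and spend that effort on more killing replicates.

A hasty report could declare the build-up irrelevant when the drug had never stopped it. More killing replicates would not expose that error, so we will quantify the polymer.

The problem is known in Staphylococcus aureus USA300 held in human serum. There, targocil at 128 µg/ml targets the right pathway yet leaves D-alanylated wall teichoic acid elevated, while tarocin A1 and tunicamycin each prevent the rise. For Bacillus in intestinal fluid, any of these drugs needs checking first.

We will extract the polymer from equal cell numbers of starting broth, fluid alone, fluid with our inhibitor and fluid with tarocin A1 as a candidate comparator. Extracts will undergo 20% native polyacrylamide electrophoresis with 1 mg/ml alcian blue staining, and an enzymatic D-alanine assay.

If fluid alone produces no increase, there is no build-up to test. Otherwise, the fraction remaining is (inhibitor − broth)/(fluid − broth). If only tarocin A1 brings this near zero, we will adopt it. If both values stay high, we will seek another treatment. Unchanged tolerance will count against the build-up only when the fraction is near zero and viable counts have held.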